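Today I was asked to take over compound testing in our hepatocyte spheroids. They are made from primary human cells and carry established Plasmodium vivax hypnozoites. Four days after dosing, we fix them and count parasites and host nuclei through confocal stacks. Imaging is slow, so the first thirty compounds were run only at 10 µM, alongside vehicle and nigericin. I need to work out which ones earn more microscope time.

I should repeat every compound that cost about a fifth or more of the host nuclei at 1 and 0.1 µM, including those with untouched parasite numbers. They join the nontoxic compounds above roughly 75% inhibition, scaled with vehicle as zero and nigericin as 100%.

My reason is that a confocal stack still only tells me whether a parasite is present. Disposal of a damaged hypnozoite seems to require a working hepatocyte, so an excessive dose can leave it sitting there for me to count. Dropping the toxic, apparently inactive compounds could lose one that works well at a gentler concentration. Most will probably just be toxic.

Anything promising gets a duplicate series of twelve threefold dilutions starting at 50 µM. I will note where nuclei loss reaches 20%, mark toxic points where parasites reappear, and fit the remainder. Selectivity means repeatable parasite loss with nuclei preserved.

I have no evidence for this rebound in spheroids, so I will overlay both counts. If it appears without host damage, I will check precipitation, dispensing and segmentation.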